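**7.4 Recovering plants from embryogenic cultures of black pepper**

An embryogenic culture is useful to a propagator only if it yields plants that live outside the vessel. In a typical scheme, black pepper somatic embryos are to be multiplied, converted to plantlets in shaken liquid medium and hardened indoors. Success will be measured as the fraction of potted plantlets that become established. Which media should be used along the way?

Multiplication and conversion need different sugars. Conversion in the customary 3% sucrose leaves taproots weak, and around half the plantlets die during hardening despite a rooting passage. With 3% glucose, taproots are thick and branching, and losses are slight. These responses hold in Karimunda and Sreekara, making glucose a reasonable starting choice for other cultivars.

Because embryos scarcely proliferate in 3% glucose, multiply them on hormone-free Schenk and Hildebrandt medium with 1% sucrose. Convert them for 30 days in the liquid medium with 3% glucose instead, refreshed midway, and transfer the plantlets directly to pots.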